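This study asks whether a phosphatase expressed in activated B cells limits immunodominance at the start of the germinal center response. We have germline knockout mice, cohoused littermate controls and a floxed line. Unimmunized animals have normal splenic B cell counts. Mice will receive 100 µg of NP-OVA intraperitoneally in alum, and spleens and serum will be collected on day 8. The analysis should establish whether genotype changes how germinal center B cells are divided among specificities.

**Antigen selection.** Conjugates carrying about 17 or more NP per OVA are excluded, because NP binders would crowd out competitors and leave little room for increased dominance. Wild-type pilots will identify an OVA-favoring batch near NP3 and an NP-favoring batch near NP9. Each must elicit both populations clearly.

**Primary endpoint.** NP-PE and OVA tetramer binding will be measured in parallel tubes among live B220+ Fas+ GL7+ cells. Each mouse contributes one ratio, OVA/NP for the lighter conjugate or NP/OVA for the heavier. Genotypes will be compared within each conjugate.

**Decision rule.** Higher knockout ratios in both arms will support restraint of dominance. Movement toward a single specificity in both will suggest a repertoire or antigen-specific explanation.

**Supporting analyses.** We will report both frequencies, their sum, germinal center size, naive precursor frequencies and IgG1 against each target. ELISA will check that coupling preserves OVA epitopes. B cell-specific deletion will test intrinsic action, since mixed chimeras address competition between genotypes.

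**Limits.** This design has precedent for only one gene at day 8. The ratio may reflect events before germinal center entry and does not measure sequence diversity or later selection.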